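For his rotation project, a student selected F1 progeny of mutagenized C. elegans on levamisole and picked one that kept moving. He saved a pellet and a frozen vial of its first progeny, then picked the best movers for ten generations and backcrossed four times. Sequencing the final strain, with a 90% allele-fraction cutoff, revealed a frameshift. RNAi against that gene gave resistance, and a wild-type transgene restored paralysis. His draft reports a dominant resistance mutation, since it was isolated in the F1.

The claim of dominance is untested. Rescue and the RNAi phenocopy suggest a recessive loss of function, which would leave a heterozygous founder paralyzed. That animal may also have been heterozygous for a recessive mutation in an interacting gene. Picking good movers would fix the frameshift, after which a partner with dead or sterile homozygotes could be lost. Backcrossing encourages that loss, and the cutoff would discard any remaining trace.

The most useful revision is to sequence the saved pellet beside the parent and keep heterozygous calls, including those well below 50% and those in essential genes. He should also recreate the frameshift and test both zygosities. If one copy reproduces the founder's movement, his claim stands. That check matters because partner loss is sparsely documented.

Otherwise, he should shortlist early variants by mapping and test each by RNAi on levamisole, treating negatives as inconclusive. He should then compare many double heterozygotes with each single heterozygote at the original concentration. Any lethal or sterile partner needs a balancer and genotyping after thawing.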